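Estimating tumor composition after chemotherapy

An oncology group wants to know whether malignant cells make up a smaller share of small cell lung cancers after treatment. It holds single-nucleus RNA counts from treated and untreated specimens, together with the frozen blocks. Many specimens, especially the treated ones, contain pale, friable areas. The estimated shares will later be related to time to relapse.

Suppose a library contains M malignant and N other nuclei, and filtering retains fractions a and b of them. The observed malignant share is aM / (aM + bN). This matches M / (M + N) only when a equals b.

Now define m = 100 × mitochondrial UMIs / total UMIs. Nuclei have no mitochondria, so m measures accompanying material. If that arises from random handling damage, rejecting m above 5 leaves a and b similar. But death inside a tumor can also raise m. Where dying regions are mostly malignant, a falls below b, and extra death in treated specimens exaggerates the apparent decline. Since m alone cannot distinguish these origins, the decision must wait for other evidence. The procedure follows.

1. Limit degradation independently, preferring blocks with a RIN of 7 or higher, and set aside adjoining sections.

2. Remove ambient signal and doublets, then tune count floors from about 500 UMIs and 300 genes.

3. Reject only m above roughly 50. Record each specimen's hypothetical losses at 5, 10 and 20, which may amount to most of its nuclei.

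4. Apply SCTransform with m regressed out, and cluster. Inspect before integrating, since patient differences may be real. A two-patient pool, separated by genotype and run beside one patient's own library, tests this. Grouping by patient favors skipping integration, though separate runs need rechecking.

5. Label and subcluster any remaining high-m group. Use lineage, proliferation and inferred copy number to apportion it between M and N.

6. Seek evidence that isolation cannot create, namely cleaved caspase-3 staining and a sharply edged high-m territory in spatial transcriptomics. Intact RNA and adequate counts give weaker support.

7. Count supported populations, excluding low-complexity clusters of no lineage.

The value 50 is a thinly tested convention. Therefore calculate the treatment difference and relapse association both including and excluding the high-m nuclei, and report both.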